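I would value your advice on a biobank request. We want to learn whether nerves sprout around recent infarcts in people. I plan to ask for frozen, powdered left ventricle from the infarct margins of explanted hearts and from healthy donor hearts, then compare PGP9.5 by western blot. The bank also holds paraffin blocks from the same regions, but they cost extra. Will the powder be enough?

You will want the blocks. Human cardiomyocytes close to a recent infarct show increased PGP9.5 (UCHL1), so you could get a stronger band without one new fiber. In mice, muscle accounts for most of the myocardial protein even in health. The proportion in your healthy donors could be quite different, so examine its source in both groups.

Start by co-staining a few donor and infarct sections for PGP9.5 and troponin T, imaged at one exposure alongside an isotype control. If myocytes exceed background, the band contains muscle protein. If they look blank, they may still contribute, given how much of the sample they occupy.

For sprouting, I would turn first to the fibers themselves. Stain for tyrosine hydroxylase, adding vesicular acetylcholine transporter if cholinergic nerves matter, and calculate fiber area outside myocytes over myocardial area at comparable sites. Where a block proves unusable, tyrosine hydroxylase blotted against total protein may help, described only as sympathetic marker abundance.

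Order the blocks for the innervation question, and use the powder to report total myocardial UCHL1.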